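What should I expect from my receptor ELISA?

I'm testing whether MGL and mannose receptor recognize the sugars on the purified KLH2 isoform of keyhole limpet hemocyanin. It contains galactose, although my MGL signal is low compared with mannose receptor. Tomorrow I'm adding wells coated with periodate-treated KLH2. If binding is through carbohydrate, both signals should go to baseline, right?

**Best answer:** No, MGL will probably go up while mannose receptor goes down. Oxidation leaves residues without vicinal diols intact, including 3-substituted galactose and GalNAc. Your low starting signal suggests these may be buried, and damaging their neighbors could expose them. That mechanism isn't established and dose may matter, so try several periodate concentrations with a mock treatment. Add PNGase F wells too, although that enzyme also leaves glycans and may not shift MGL. If the signal rises, check that GalNAc and EDTA block it in the oxidized wells themselves.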